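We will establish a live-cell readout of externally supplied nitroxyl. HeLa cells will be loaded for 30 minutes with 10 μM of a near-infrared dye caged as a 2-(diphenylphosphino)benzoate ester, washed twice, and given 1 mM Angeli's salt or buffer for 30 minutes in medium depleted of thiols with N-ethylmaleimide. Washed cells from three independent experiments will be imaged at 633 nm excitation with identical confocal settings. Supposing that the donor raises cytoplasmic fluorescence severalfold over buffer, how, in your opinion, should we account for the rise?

The rise is best explained by nitroxyl from Angeli's salt entering the cells and uncaging the dye.

The donor decomposes within minutes at physiological pH and 37 °C, so 30 minutes allows essentially complete release. Nitroxyl reacts with the phosphine to form a phosphine oxide and an aza-ylide. The ylide then attacks the neighbouring ester and frees the fluorophore. Depleting thiols in the medium removes a major sink, and although dimerisation and intracellular thiols will consume much of the nitroxyl, 1 mM donor is a generous supply. Nitrite, the other main product, does not appreciably trigger this reaction at neutral pH.

Could glutathione or ascorbate be unmasking the dye instead? This cage is not opened by reduction, and both compounds are present in the buffer-treated cells too, so any slow cleavage is already included in the baseline. To explain a severalfold rise, they would have to become much more active after donor addition, whereas nitroxyl tends to deplete them. With matched loading and imaging, the increase is a sound readout of externally supplied nitroxyl.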